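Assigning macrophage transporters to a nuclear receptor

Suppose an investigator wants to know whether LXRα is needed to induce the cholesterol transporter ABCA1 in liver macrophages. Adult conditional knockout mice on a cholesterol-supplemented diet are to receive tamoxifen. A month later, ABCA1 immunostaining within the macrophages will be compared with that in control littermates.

Deleting a receptor after its target is expressed can understate its role in induction. In mouse accumbens shell vessels, RARγ deletion on chow lowers Stra6 only moderately, whereas deletion during vitamin A depletion nearly prevents its return over a week of refeeding. Whether macrophages behave similarly needs testing. First establish in controls that withdrawing dietary cholesterol lowers ABCA1 and restoring it raises ABCA1, since cells also make their own LXR ligands. If both hold, withdraw, delete and refeed, then judge early induction by comparing refed minus unsupplemented signal between genotypes.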